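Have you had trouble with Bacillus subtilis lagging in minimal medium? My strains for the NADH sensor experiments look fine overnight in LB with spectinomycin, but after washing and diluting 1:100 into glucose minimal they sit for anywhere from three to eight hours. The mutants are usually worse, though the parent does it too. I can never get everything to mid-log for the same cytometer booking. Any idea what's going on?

The likeliest cause is the jump from stationary phase in LB to minimal medium. Overnight B. subtilis cultures lose viability to varying degrees, and the survivors must then switch on biosynthetic pathways they didn't need in LB.

I'd use an overnight preculture that stays exponential. Grow a fresh colony in LB for about three hours, then make fivefold serial dilutions in minimal medium, starting at 1:100, and shake overnight at 30 °C. Next morning, choose each strain's culture at OD600 0.2 to 0.6 and dilute to about 0.03 in prewarmed medium at your assay temperature. Skip the wash, since chilling and oxygen starvation in a pellet can trigger lysis.

If the lag persists, check the recipe. Strain 168 and many derivatives need tryptophan (50 µg/mL), and too little iron or manganese also slows growth. Adding 0.1 to 0.2% glutamate often helps. Running the parent from both kinds of preculture, with and without supplements, will separate these causes. As a fallback, add 0.02% casamino acids for every strain, bearing in mind that it may shift NADH levels and won't supply tryptophan.

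Measure doubling times in that pilot, mutants included, and work backwards from your booking. Starting three flasks per strain at twofold different densities should leave one at mid-log when you need it.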